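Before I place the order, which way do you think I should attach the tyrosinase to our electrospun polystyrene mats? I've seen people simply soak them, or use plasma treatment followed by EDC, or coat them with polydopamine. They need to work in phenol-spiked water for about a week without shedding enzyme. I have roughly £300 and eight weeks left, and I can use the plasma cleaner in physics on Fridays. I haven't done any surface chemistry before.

I'd use polydopamine, which binds enzyme covalently, fits your budget and needs no equipment. It also covers the hydrophobic polystyrene, which can unfold enzymes. Simple soaking tends to shed enzyme, while plasma with EDC is fussier and best kept as your fallback.

Order dopamine hydrochloride, Tris, tyrosinase and L-DOPA for assays. Wet the mats in 50% ethanol, rinse, then shake in fresh 2 mg/mL dopamine in 10 mM Tris, pH 8.5, open to air, for 4 to 6 hours. Wash until the rinses are clear, then soak overnight at 4 °C in 0.5 to 1 mg/mL tyrosinase in pH 7 phosphate. Rinse well and store wet. If a mat binds protein but shows little activity, exposed polystyrene is one possible cause, so compare a longer coating.

Run a week-long trial early, with an enzyme-free coated mat to measure phenol adsorption. Assay the water for leaked activity too, because tyrosinase is gradually inactivated by its own products, which can look like shedding.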